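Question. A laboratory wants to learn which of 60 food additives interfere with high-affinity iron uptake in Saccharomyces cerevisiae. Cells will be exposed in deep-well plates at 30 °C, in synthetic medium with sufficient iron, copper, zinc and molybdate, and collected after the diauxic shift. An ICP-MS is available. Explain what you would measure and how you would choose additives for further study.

Model answer. The task is to detect impaired delivery of an essential nutrient. Cells may buffer what they need, so a disturbance can show more clearly in something they don't need. Ranking additives by cellular iron alone could therefore pass real inhibitors as harmless.

In this yeast, defective iron uptake can raise molybdenum without significantly changing Fe, Cu, Co, Mn or Zn. The reason is unknown, the evidence is limited, and iron or copper sometimes does fall.

I would first confirm that Mo rises in fet3Δ, ftr1Δ, ctr1Δ and iron-limited wild type under these conditions. I would then take multi-element profiles of four cultures per additive, normalise for biomass and plate, and select Mo above a robust Z of about 3.5, or Fe or Cu below −3.5. High Mo suggests iron deficiency first, possibly through poor copper supply, whereas accompanying low K and Mn suggest mitochondrial damage. I would separate these by testing rescue with iron or copper, and growth on glycerol.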